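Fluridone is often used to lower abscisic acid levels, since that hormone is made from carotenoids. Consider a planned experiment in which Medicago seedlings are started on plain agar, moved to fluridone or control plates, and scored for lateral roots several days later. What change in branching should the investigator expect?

No direction should be assumed. In young Arabidopsis on plates, transfer to fluridone can increase emerged laterals along existing root while decreasing them along subsequent growth. Medicago may differ, and any rise in its density might reflect length alone. Whole-root totals risk concealing opposed responses, while scoring only new growth would overlook a gain higher up. Mark the tip's position at transfer, then record lateral number and root length separately above and below it. Compare like zones with transferred controls, and accept a higher count above the mark as a real increase in emerged laterals.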